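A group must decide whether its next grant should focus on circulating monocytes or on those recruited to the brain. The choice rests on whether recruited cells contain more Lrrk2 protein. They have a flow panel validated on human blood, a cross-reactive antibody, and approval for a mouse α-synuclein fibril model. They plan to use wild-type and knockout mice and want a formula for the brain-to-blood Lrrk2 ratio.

The usual calculation subtracts knockout from wild-type fluorescence in each tissue and divides the results, but both differences may be mostly noise.

Write median fluorescence as approximately F = B + kL, where B is background, L is Lrrk2 per cell and k is fluorescence per unit of protein. Knockouts supply B. Subtraction recovers kL only if it clearly exceeds the variation in B. In culture, L is about five times lower in mouse macrophages than in human ones, so a good human assay can fail in mice. Another clone leaves L unchanged, and a denominator near zero makes the ratio meaningless.

The term to raise is therefore L.

1. Measure BAC transgenics expressing extra unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages approach human levels. Include knockouts in every run and a few nontransgenic littermates.
2. Surface-stain, fix and permeabilize splenocytes. Titrate Alexa Fluor 647-conjugated c41-2 for the best transgenic-to-knockout separation among live CD45-positive, CD11b-positive cells. If only transgenics separate, native protein is below detection. If nothing separates, repair the staining.
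3. Since resting brain has few monocytes, inject 10 µg fibrils bilaterally into midbrain, with saline controls. At 72 hours, collect blood and perfuse. Digest midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.
4. Divide CD11b-positive, Ly6G-negative cells into CD45-low microglia and CD45-high infiltrates. Retain both Ly6C subsets, since the negative one can be brightest.
5. Calculate S = transgenic median − knockout median for each population and tissue. Expect little or none in microglia and T cells.
6. Calculate S(brain)/S(blood) for corresponding subsets within each animal.

This ratio describes overexpressing cells, which may behave differently. Support for the approach is limited, so pilot it on spleen first. If the grant requires native levels, immunoblot sorted cells.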